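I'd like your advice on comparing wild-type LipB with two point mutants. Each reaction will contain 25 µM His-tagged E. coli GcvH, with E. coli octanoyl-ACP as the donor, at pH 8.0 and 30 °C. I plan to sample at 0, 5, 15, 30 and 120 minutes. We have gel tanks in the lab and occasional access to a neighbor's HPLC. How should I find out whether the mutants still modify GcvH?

Use 12% SDS-PAGE and watch for a new band just beneath apo-GcvH. That faster band is the octanoylated protein. You would never predict it from a gain of 126 Da, but GcvH is small and acidic, and its migration in SDS does not track its mass. Expect poorer separation from a native gel of the same percentage.

Stop each time point directly in SDS loading buffer, at 1× final, and freeze it at −20 °C. Begin with a pilot lane containing apo protein mixed with the wild-type endpoint, and tune the load and running time until the doublet is clear. Then run the three series with apo and no-enzyme controls.

Your donor needs a lane to itself. ACP appears near 18 kDa, roughly double its real mass, and could be mistaken for GcvH.

Compare the enzymes by the lower band's share of total GcvH signal, keeping ACP and LipB out of the measurement. That gives a qualitative comparison until you calibrate with known mixtures. Save the HPLC for checking key points and measuring kinetic constants, and verify the product by intact mass.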